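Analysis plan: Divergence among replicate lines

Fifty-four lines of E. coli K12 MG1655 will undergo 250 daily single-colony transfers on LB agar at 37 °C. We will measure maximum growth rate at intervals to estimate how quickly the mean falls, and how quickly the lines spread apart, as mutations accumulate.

Both estimates depend on how colonies are sampled. In this system, repeated large picks from centers yield slower-growing, more heat- and ethanol-tolerant lines than picks from edges, and the differences survive freezing and regrowth. Ordinary picking would therefore tie the mean to position, while different habits across lines would add variance. Random colony choice addresses neither problem.

All lines will consequently be propagated from whole colonies. They will share one founding colony, preserved frozen. At 24 hours, the colony nearest a mark made before spreading will be fully resuspended in PBS, mixed, diluted and plated for single colonies. Stocks will be frozen every 50 transfers in 25% glycerol at −80 °C.

We expect growth rates between those of edge and center lines. We will not interpret them as selection-free, since simulated whole-colony sampling over-represents beneficial mutations.

We will assay revived stocks alongside the ancestor, regress the mean and among-line variance on transfer number, and report both slopes as estimates for whole-colony transfer at 24 hours.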